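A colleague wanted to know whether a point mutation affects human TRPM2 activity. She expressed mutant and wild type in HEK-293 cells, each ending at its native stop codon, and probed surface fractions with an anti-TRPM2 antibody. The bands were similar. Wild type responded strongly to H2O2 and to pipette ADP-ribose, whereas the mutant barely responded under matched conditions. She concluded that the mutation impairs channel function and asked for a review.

Her reading is sound. Weak responses from human TRPM2 that reaches the surface can be an artifact when the protein carries a C-terminal triple HA tag, in which case cutting back to one copy and a stop largely restores activity. Her proteins both end at the native stop, however, so there is no such tag to blame. The wild type also works well in her hands. She should quantify current density across independent transfections as usual and report that the mutation reduces function without evidently reducing surface expression.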